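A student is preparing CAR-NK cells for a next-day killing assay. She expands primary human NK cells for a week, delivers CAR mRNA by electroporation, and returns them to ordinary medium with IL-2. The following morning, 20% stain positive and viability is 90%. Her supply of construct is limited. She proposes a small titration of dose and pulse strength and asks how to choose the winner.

A hasty diagnosis would blame thin medium and waste her time on methylcellulose. Thickening to about 3 cP helps when a vector such as BaEV lentivirus must engage receptors on NK cells. Her mRNA enters through membranes made permeable by an electric pulse, so that step is absent and her titration is appropriate.

The selection rule follows from what happens in the cuvette. Of N starting cells, a fraction s is recovered alive. Of those survivors, a fraction f has received and translated enough mRNA to stain. Useful yield is therefore Y = N × s × f. Stronger pulses generally raise f while lowering s, which is why the percentage positive cannot identify the best setting alone.

She should vary the pulse at a fixed mRNA dose in the recommended buffer, then vary the dose at the best pulse. A mock-electroporated sample sets the staining gate. Because expression is transient, she should count at the intended assay time. The winner is the condition that supplies enough functional positive cells with the least mRNA.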